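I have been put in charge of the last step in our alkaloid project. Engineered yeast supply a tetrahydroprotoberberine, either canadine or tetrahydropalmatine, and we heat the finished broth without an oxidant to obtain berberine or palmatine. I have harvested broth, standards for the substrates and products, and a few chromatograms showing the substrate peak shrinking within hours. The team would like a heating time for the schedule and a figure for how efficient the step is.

I should heat until the product levels off, allowing about 36 hours at 98 °C. Scheduling around the shrinking substrate peak could leave me with only a quarter of the attainable product. The full conversion removes four electrons, whereas that peak reports only the first step. Much of what looks destroyed after a few hours is probably just incompletely oxidized.

Before anything gets hot, I need the substrate concentration, S0, and the product concentration, P0. Cultures can accumulate plenty of product on their own, and overlooking it could make a poor conversion appear almost complete. Those values also set my top standard, which in mass units must cover 0.99 × S0 + P0.

Next I will prepare replicate capped aliquots, all with the same air space, for 0, 4, 12, 24, 36 and 48 hours. From the molar substrate and product readings, S and P, I get the fraction consumed as 1 − S/S0 and the net yield as (P − P0)/S0. The balance, S0 − S − (P − P0), is material I may still recover.

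The time for the schedule is the point beyond which product gains stay within replicate error over many hours. Two samples an hour apart could agree while the reaction is still creeping upward. After a true plateau or a decline, I can call the balance lost, and the net yield at the plateau is the team's efficiency figure. It might be near a third or as high as 80%, and the reason for that spread is unknown.

The evidence behind this is narrow, the intermediates are inferred, and 36 hours is only a starting estimate. I can check for a reservoir by asking whether product rises more than substrate falls late in the run. Dihydro signals at m/z 338 for berberine or 354 for palmatine would add support. A different vessel, aeration, medium or temperature means running the series again.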